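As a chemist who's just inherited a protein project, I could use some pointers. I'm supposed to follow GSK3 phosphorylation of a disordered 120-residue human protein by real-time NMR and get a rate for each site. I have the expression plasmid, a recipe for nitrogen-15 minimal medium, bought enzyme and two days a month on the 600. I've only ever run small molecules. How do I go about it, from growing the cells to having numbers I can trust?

First check whether your protein needs priming. GSK3 usually wants a phosphate four residues C-terminal to its target, so you may need another kinase beforehand.

Grow BL21(DE3) in a litre of your medium, induce at OD600 0.7 with 0.5 mM IPTG, and harvest after four hours at 37°C. Purify using the tag and gel filtration, with protease inhibitors, and confirm the mass. Check for extra peaks at +80 Da steps, since E. coli can phosphorylate a protein itself, and count any such phosphate in your starting values. You'll also need peak assignments, so check the BMRB or make a carbon-13, nitrogen-15 sample for triple resonance experiments.

Start with 100 µM protein in 50 mM HEPES pH 6.8, 50 mM NaCl, 2 mM ATP, 10 mM magnesium chloride, 1 mM TCEP and 5% D2O at 20 to 25°C. Higher pH or temperature weakens the amide signals. Before using magnet time, titrate enzyme on Phos-tag gels so the reaction takes several hours.

Record a reference, add enzyme, note the delay, and collect five-minute SOFAST-HMQC spectra back to back. Phosphorylated serine and threonine amides move markedly downfield. Normalise peak volumes to unaffected residues and fit both disappearing and appearing peaks, using a sequential model for sites that lag.

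Report apparent rates from three runs, check that halving the enzyme halves them, and confirm the endpoint by mass spec. If time is tight, quench bench aliquots with excess EDTA and measure them together.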